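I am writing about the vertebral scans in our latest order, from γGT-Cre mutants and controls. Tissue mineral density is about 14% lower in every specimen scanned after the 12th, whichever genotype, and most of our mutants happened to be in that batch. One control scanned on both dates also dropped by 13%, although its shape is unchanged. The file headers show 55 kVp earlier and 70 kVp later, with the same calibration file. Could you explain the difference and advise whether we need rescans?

The drop is almost certainly caused by the change in tube voltage. Bone attenuates X-rays less at 70 kVp, so applying a 55 kVp calibration makes it appear less mineralized. The 13% fall in your repeated control accounts for essentially the whole difference. Because most mutants were in that batch, the current values shouldn't be used to compare genotypes.

I recommend rescanning the later batch at 55 kVp, matching the original filter, voxel size, exposure and reconstruction settings, including beam hardening correction. Include a hydroxyapatite phantom and two or three specimens from the first batch to confirm agreement. Keep the vertebrae hydrated and in the same storage medium, and hold off on any decalcification.

If rescanning isn't possible, a phantom scanned with the exact 70 kVp settings can be used to recalibrate the existing data. Check that the repeated control then agrees within about 1 to 2%, and include batch in the analysis. Simply scaling the values up from that one control would not be reliable enough for publication.

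Bone volume fraction and trabecular thickness also need recalculating, since a fixed threshold will have selected slightly less bone in the later scans. Vertebral height and other external dimensions should be fine.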